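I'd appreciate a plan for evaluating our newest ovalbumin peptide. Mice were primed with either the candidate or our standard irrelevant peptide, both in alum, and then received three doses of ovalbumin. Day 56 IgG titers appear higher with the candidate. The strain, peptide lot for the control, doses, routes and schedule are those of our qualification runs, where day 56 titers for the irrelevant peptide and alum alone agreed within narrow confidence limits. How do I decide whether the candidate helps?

Go ahead and compare the candidate with your standard control.

The thing I check in this design is whether the irrelevant peptide might be pulling its own group down. That can happen even when a peptide has no resemblance to the antigen and seems silent just after priming. It is a concern for controls that have never been followed through the protein doses alongside adjuvant alone. Yours has matched alum at the final bleed under this very regimen, which is the evidence that matters.

Work with log10 titers, treating each mouse as one observation. Run Welch's t test and calculate the 95% interval for candidate minus control. Express the estimate and both limits as fold changes using 10^difference. A lower limit above one supports the usual reading that the candidate improves the response, while an interval spanning one leaves a benefit unestablished.

Cite the qualification runs in your methods so that readers can see why the control is suitable. Revisit that qualification if you later change the strain, adjuvant, antigen, route or schedule.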